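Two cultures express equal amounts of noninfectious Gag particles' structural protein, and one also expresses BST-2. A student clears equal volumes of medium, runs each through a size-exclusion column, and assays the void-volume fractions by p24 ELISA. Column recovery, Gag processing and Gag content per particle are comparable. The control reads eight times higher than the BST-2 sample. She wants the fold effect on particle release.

Dividing ELISA readings can understate restriction when samples contain free capsid. With particle antigen P and free antigen S, whole medium gives R = (P₀ + S₀) / (P₁ + S₁), where 1 denotes restriction. If S₁ dominates the denominator, R is a probable lower bound, possibly severalfold below P₀/P₁. Reports vary, so check whole medium by pelleting.

Here, however, the student assayed void-volume fractions, which contain particles, while free capsid elutes later. Thus S is effectively zero and R = P₀/P₁. She should divide as usual and report eightfold lower particle release.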